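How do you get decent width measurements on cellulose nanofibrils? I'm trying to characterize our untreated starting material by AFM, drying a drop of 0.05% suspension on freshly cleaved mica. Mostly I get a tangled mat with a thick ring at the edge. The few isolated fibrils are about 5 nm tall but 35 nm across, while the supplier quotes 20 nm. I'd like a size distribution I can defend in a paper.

Dilute much further and report height as your measure of fibril diameter. AFM widths are inflated by the tip: a 10 nm tip radius makes a 5 nm cylinder look about 20 nm wide, and a worn tip can give 35 nm. The supplier's 20 nm may describe bundles or come from another technique, so ask how they measured it.

The mat and ring come from too much material and from letting the drop dry. Try 0.001% and 0.005%, with brief, fixed sonication, since harsh treatment changes the sizes you're measuring. Mica and most nanofibrils are both negative, so first cover the freshly cleaved surface with 0.01% poly-L-lysine for a few minutes, rinse and blow dry. Apply about 30 µL of suspension for one to two minutes, rinse gently with ultrapure water and dry with nitrogen. If it's crowded, dilute again, and if it's bare, adsorb for longer. Image a coated blank too.

Use tapping mode with a fresh tip and light force. Scans of 2 µm at 512 to 1024 pixels suit height measurements, with a few 10 µm scans to catch coarse material. Mask the fibrils when flattening, or you'll distort their heights. In Gwyddion or FiberApp, measure against the neighbouring background, avoid crossings, and average about three sections to get one value per fibril.

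Aim for at least 200 fibrils from preselected positions on three separately prepared samples, measuring everything that meets a written rule so you don't favour the thin, tidy ones. Report the histogram, median, interquartile range and count, along with the sonication conditions and how you treated bundles. Avoid centrifuging unless you report the fraction removed.

If you need true lateral width, because the fibrils may be ribbons, negatively stained TEM is the best complement. Correcting AFM widths with a calibrated tip is a rougher fallback, and SEM is better for a substantial coarse fraction.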